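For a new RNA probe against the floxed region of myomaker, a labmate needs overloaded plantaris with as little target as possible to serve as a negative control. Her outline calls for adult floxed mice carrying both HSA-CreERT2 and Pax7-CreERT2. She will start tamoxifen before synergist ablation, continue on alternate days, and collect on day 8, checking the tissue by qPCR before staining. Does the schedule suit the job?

It does. Maintenance doses can mislead when HSA-CreERT2 is used to assign a function to existing fibers alone, since they probably also reach satellite-derived nuclei. Labs differ on that effect, so such claims need a check of the line. Here the aim is to remove myomaker throughout the muscle lineage, and the Pax7 driver deliberately targets satellite cells, where continued dosing deletes it efficiently. Deletion before or after fusion serves her purpose equally well. She should keep the alternate-day doses, run her planned qPCR, and stain the depleted tissue.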